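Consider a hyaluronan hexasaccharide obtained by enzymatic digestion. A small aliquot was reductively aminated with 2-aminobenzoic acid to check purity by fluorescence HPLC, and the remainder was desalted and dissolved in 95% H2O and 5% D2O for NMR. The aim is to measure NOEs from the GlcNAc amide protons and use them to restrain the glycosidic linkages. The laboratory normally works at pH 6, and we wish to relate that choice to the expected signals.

An NH proton exchanges with water at approximately k = kA[H+] + kB[OH−], which adds k/π Hz to its linewidth and weakens its NOEs.

Suppose one required proton is limited by acid catalysis and another by base catalysis. Setting the first's kA × 10^(−pH) equal to the second's kB × 10^(pH − pKw) gives pH = [pKw + log10(kA/kB)]/2. This conflict arises when a 2-aminobenzoic acid conjugate must show both its aniline NH and its opened GlcNAc amide. Generic constants can then place the balance too low, and one screens to about pH 10, with 9.4 as a provisional target.

Here, only the HPLC aliquot was labeled. The NMR tube holds unmodified sugar, so there is no aniline NH to protect. For the amides alone, acid catalysis is negligible near pH 6, and each additional pH unit speeds base-catalyzed exchange about tenfold. Alkali would cost signal and could epimerize or degrade the reducing end.

Keep the sample at pH 6, confirm sharp amide peaks in a 1D spectrum, and record the NOESY as usual.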